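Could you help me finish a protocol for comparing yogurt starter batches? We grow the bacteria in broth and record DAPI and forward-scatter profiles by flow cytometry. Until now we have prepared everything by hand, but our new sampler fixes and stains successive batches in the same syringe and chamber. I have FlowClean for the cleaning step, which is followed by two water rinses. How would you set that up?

Mix 2 mL FlowClean with 198 mL ultrapure water. Run this 1% solution through everything the sample touches after each measurement, then rinse twice with ultrapure water. Neat or 10% cleaner could make a normal batch look abnormal, probably through residue acting on the cells, and neat cleaner clears cells hardly better than water. Even at 1%, allow for roughly 1–4% carryover; a 0.1% specification is unrealistic. The recipe is not widely validated, so run blanks after your starters and compare their profiles with manual preparations and water-only washes.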